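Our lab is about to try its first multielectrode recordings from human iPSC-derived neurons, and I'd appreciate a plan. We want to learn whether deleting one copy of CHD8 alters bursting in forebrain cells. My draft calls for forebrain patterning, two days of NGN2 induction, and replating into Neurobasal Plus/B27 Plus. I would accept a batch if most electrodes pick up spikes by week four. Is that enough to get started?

The most important change is the first week's medium. Going directly into Plus gives these neurons a more posterior profile, with much more HOXA1 and less TBR1 mRNA, even when patterning has worked. Such cells still fire and could pass your acceptance test.

Pattern for six days in 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Don't substitute XAV939 for IWP2, as it lets some neural crest through. Follow with two days of 2 µg/mL doxycycline.

Replate into standard Neurobasal with retinoid-free B27, and use it for every feed until you switch to Plus on day seven. This largely preserves forebrain identity, and you will still get activity. Postpone the base medium as well as the supplement, since the responsible ingredient hasn't been identified.

Add a stain of sister wells two weeks after replating, expecting about 80% of neurons to show FOXG1 and a similar fraction TBR1. If both are scarce, troubleshoot the patterning first. If they are near that level and the arrays are active, proceed with the CHD8 comparison.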